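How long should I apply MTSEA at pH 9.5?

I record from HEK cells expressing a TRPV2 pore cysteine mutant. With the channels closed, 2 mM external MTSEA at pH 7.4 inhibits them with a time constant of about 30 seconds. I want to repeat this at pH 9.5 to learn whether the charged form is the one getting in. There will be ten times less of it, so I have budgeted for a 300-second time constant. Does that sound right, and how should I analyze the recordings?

Provisionally, plan for nearer 60 seconds, even if the charged form does all the work. Allow four to five minutes of cumulative exposure, and continue if there is no plateau.

Your estimate assumes τ = 1/(kC). At millimolar levels, however, MTSEA may bind and then wait for a slow rearrangement to uncover the cysteine. That gives τ ≈ τmin(1 + K/C), where C is active concentration, τmin is the floor and K is the concentration for half the maximal rate. With K around 0.2 mM, your tenfold drop costs only about twofold in speed. Don't count on extra thiolate to accelerate things, either, since faster chemistry helps little when exposure is limiting.

The evidence behind that guess is thin and the mechanism is unproven, so measure your own site.

1. Most importantly, run both 2 and 0.1 mM at each pH. Dilution at fixed pH separates saturation from changes in chemistry. The dilute alkaline condition may take much longer.
2. Interleave reagent and reagent-free sweeps to correct for rundown. Read inhibition after washout to exclude reversible block, and put cysteine in the pipette to scavenge MTSEA that crosses the membrane.
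3. Measure each final solution's pH and calculate the charged fraction as 1/(1 + 10^(pH − 8.5)). The remainder is neutral. At pH 10.0, your tenfold drop would be thirtyfold.
4. Plot τ against 1/C once for each form, without forcing the line through zero. The intercept is τmin, and slope over intercept is K.
5. Favor the form that puts all four conditions on one rising line. Check their order as well, because the most dilute point can carry the fit.

A negligible intercept means proportional scaling was fine. If neither form fits, look into cysteine ionization, hydrolysis and pH-dependent gating. Should you later compare open and closed channels, dilute until both rates respond, confirm that their ratio holds, and compare it with the change in open probability.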